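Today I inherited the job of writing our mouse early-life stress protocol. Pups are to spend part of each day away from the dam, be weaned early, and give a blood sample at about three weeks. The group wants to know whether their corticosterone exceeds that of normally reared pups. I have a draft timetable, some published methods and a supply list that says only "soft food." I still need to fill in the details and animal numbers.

Choose the weaning diet first, and estimate the effect on that diet. I am putting this at the top because "soft food" could decide our answer. Moistened chow tends to leave growth and resting corticosterone close to normal. Recovery gel that is low in protein and lacks vitamins, fed alone, tends to hold growth back and push the hormone up. Malnutrition may be part of the reason.

If we care about separation in well-fed pups, I will specify complete chow and propose behavior or stress reactivity as the main outcome. If we need high corticosterone, I will propose gel and name the model combined separation and nutritional stress. Offering both foods would probably weaken the rise.

For any method we copy, I need the exact product, formulation, quantity, feeding period and access to chow. I will get current composition sheets too, since a gel may be complete or reformulated. Before starting, we must settle humane endpoints for pups that fail to grow. Recovery gel is no way to improve on chow, and any rescue feeding goes down as changed treatment.

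For numbers, I am tempted to shrink a published gel effect, but the chow effect could be zero. Instead I will pilot several control litters and several separated litters per candidate food. Litters per group then come to roughly 16 × (SD/difference)², with SD taken across litter means, for 80% power at two-sided α = 0.05. A negligible difference sends me back to the diet or outcome.

I also need early-weaned, unseparated pups on the same food if we want to attribute anything to the daily separations.

Afterward I will graph hormone against weight, split by food and sex. High values only among underweight pups would hint at nutrition, while ordinary values on chow would be a legitimate result. The evidence is thin beyond one strain at day 21, so I will promise nothing about complete gels, behavior or adults.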